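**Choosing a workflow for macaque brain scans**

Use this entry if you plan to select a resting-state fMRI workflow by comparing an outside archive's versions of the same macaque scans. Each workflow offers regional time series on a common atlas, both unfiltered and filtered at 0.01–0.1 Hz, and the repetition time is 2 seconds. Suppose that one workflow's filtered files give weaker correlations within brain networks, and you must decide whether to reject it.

**Possible cause.** The filtering may differ despite matching labels. In the human ABIDE I release, the NIAK pipeline's "filtered" regional series without global signal regression are unfiltered duplicates, whereas three other pipelines do filter. If your archive has a similar fault, your ranking mixes workflow with filtering.

**Diagnosis.** For a few animals in each workflow, subtract the unfiltered series from the filtered series. A maximum absolute difference of zero shows that the option did nothing. Plot both spectra up to 0.25 Hz, the limit for your sampling, and look for a steep fall above 0.1 Hz. Weak power at the very lowest frequencies is insufficient evidence, because drift removal also causes it.

**Action.** Accept the label if only the filtered file shows the fall. Otherwise, confirm across animals. Use filtered series for every workflow if both variants show it, and unfiltered series if neither does. Measure the gap before and after.

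**If the gap persists.** NIAK's much weaker connectivity survives matching in ABIDE I. Should yours survive too, check region ordering and alignment, then vary the remaining processing steps individually.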